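When does a lost response identify the function responsible? The yeast mutation Orc4-R267A is used to stop a replication initiator from hydrolysing ATP while leaving its DNA binding alone. In stringent assays it also abolishes the stimulation of binding by ATP, so a binding failure can be mistaken for a need for hydrolysis.

Similarly, the R509H mutation in the kinase BRAF is used to ask whether a drug's effects require dimers. It also weakens the binding of certain inhibitors, probably because the dimer interface and drug pocket are coupled. Both tools damage something that their users count on being preserved.

Apply this to our construct troubleshooting.

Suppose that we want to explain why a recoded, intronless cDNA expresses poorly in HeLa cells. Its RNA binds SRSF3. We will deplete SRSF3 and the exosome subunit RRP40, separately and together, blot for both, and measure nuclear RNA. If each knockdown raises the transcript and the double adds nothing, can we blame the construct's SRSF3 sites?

This inference treats removal of a protein as removal of one interaction. Wherever functions share supporting parts, several can fail together and be scored as one. We would be counting on intact decay machinery, as those users count on intact DNA or drug binding. If it fails, we could redesign harmless sites. The double knockdown would be nonadditive either way.

SRSF3 knockdown in HeLa cells also depletes the exosome adaptor NEXT, which may stabilize even a bound transcript, so the sites cannot yet be blamed.

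1. Probe every knockdown and control for the NEXT subunits RBM7, ZCCHC8 and MTR4, alongside SRSF3, RRP40 and a loading control.
2. Quantify against dilutions of control lysate.
3. If the subunits fall, record that SRSF3 promotes turnover either directly or by sustaining NEXT.
4. Test a binding-site mutant's decay in undepleted cells, sampling nucleus and cytoplasm because SRSF3 also supports export.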